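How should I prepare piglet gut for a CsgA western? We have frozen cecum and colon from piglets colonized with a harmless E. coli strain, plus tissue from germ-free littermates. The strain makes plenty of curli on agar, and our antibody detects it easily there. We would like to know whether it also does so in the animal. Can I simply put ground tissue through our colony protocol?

A CsgA band appears only when curli fibers have come apart into subunits small enough to enter the gel. One formic acid treatment usually achieves that for colonies, but fibers in gut tissue can remain in the well and leave a falsely blank lane. Plan on three treatments.

Grind the tissue under liquid nitrogen and boil 50 mg in 500 µL of SDS sample buffer for 10 minutes. Pellet at 25,000 × g for 5 minutes and wash twice with 500 µL of water. In a hood, suspend the pellet in 500 µL of 90% formic acid. Freeze everything at −80°C for 1 hour and dry for 24 hours in an acid-compatible lyophilizer. Do the acid, freezing and drying twice more.

Take up the residue in 50 µL of 1× sample buffer, spin for 2 minutes and immediately load 20 µL unboiled. Transfer with the wells attached. Look for monomer at 15–17 kDa and dimer at twice that, and treat again if only the well reacts.

This approach comes from Salmonella in mice and is untested for E. coli. Compare zero, one and three rounds on equal aliquots to see whether signal moves into the bands, with germ-free tissue as your specificity control.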